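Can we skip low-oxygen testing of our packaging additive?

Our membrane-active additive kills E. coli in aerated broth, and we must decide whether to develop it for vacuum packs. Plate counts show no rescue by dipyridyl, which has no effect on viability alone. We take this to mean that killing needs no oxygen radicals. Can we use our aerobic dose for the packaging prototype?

Best answer: Measure killing anaerobically before choosing the dose. Compare it with killing in air, without chelator, using anaerobic starters, purged medium and an obligate aerobe that must fail to grow.

Dipyridyl can be innocuous alone yet increase radical signal, DNA damage and death alongside a membrane-active additive. Your failed rescue is therefore inconclusive until hydroxyphenyl fluorescein cytometry, with no-dye controls, shows that it lowered the signal in co-treated cells. Results vary across compounds, so check yours. Undiminished anaerobic killing would justify taking that dose into pack trials.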